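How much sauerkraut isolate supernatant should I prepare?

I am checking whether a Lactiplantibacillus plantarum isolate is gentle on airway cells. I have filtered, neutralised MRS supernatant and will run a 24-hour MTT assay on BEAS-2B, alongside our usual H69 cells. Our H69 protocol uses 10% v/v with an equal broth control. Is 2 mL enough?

That is plenty, but change the dose. Around 3% plain MRS can halve BEAS-2B's MTT signal in 24 hours, roughly a tenth of what H69 requires. At 10%, your control could be too damaged to give a meaningful ratio.

Those figures are thinly supported, so check your own cells. Run pH-matched broth and supernatant in twofold steps from 4% to 0.0625% on both lines. Keep only doses where broth leaves both at about 90% of untreated viability or better. There, divide supernatant viability by broth viability and compare the lines.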